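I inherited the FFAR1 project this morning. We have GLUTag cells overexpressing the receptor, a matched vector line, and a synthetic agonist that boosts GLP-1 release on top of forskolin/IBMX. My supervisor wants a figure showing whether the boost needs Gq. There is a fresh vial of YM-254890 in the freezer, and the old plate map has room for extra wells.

Simply adding YM wells could give me the expected answer for the wrong reason. YM lowers forskolin/IBMX-driven release in GLUTag cells by itself, even at 100 nM. If overall output fell by a third, an intact 50% boost would land exactly on the untreated stimulus-only value and look abolished.

So I'll rebuild the plate around 300 nM PMA. This phorbol ester activates protein kinase C downstream of Gq, and its response survives YM.

First I need to see the boost under PMA. Failing that, I'll try 50 mM KCl, though it is less well established. Next I'll titrate YM from around 100 nM, pretreating for 20 minutes, and take the lowest dose that nearly eliminates the agonist's calcium signal while sparing that of 15 mM KCl.

Both lines get basal, PMA and PMA-plus-agonist wells, with and without YM. Once the raw PMA-only values agree, I'll compute 100 × (PMA plus agonist / PMA alone − 1) separately for vehicle and YM. A boost that shrinks across independent runs would point to Gq.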